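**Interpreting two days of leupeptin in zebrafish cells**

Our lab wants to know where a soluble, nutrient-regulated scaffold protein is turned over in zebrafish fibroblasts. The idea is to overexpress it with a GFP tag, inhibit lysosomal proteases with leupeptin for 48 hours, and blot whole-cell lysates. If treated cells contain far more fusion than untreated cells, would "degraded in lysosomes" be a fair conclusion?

You need localization first. In budding yeast lacking the phosphatase Sit4, removing the protease Pep4 from the vacuole, their lysosome, strongly boosts the overexpressed adaptor Aly2-GFP, but in the cytoplasm. Whether prolonged inhibition does likewise in animal cells is unsettled, and if so, your blot would look just as convincing.

Image individual treated and untreated cells with a lysosome marker, using anti-GFP staining because acid dims GFP. Claim lysosomal degradation only with visible entry and inhibitor-sensitive breakdown. Otherwise, write that leupeptin increases the fusion's abundance.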